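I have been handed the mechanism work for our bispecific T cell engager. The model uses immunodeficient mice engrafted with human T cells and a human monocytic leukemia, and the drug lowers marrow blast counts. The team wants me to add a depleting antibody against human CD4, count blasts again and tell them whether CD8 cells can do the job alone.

I need to know what else that antibody would bind. CD4 is not confined to T cells, and monocytic leukemias often express it. If the antibody removes blasts, counts could stay low even though the drug had lost essential help, and I would wrongly credit CD8 cells alone.

I will first stain our stock and blasts from untreated mice with the depleting clone, gating out T cells. If both are negative, I can deplete. Otherwise, I will omit the antibody, transfer negatively selected T cells with or without the CD4 subset, verify engraftment and compare drug with vehicle in each group.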